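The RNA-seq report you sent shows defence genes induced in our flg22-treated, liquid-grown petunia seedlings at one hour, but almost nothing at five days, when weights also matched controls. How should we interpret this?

Most likely, your seedlings perceived flg22 and mounted a transient response that cost no measurable growth under these conditions. Early defence transcription normally subsides within hours to a day, so the two time points are compatible. They do not yet show whether sustained exposure would inhibit growth.

I would consider three explanations, in this order:

1. The peptide ran out. This is likeliest if you dosed once, because plant proteases and any microbes degrade flg22. Replace the medium with fresh peptide every one or two days, handling mocks identically.

2. The seedlings adapted, or respond too weakly to slow down. Activated receptors are removed and signalling is damped, and species differ in sensitivity. Try 1 and 10 µM.

3. The assay missed or masked a small effect. Five days is short for petunia, and slow or crowded controls leave little difference to detect. Use young, matched seedlings, one per well, for ten to fourteen days. Check the medium too: the 1% sucrose usual for Arabidopsis can hide flg22 growth inhibition in poppy, and might in petunia. These would explain the weights, though not by themselves the quiet transcriptome.

The quickest way to separate the first two is to repeat the five-day treatment and save the medium. Apply it to Arabidopsis leaf discs in an oxidative burst assay, alongside spent mock medium with and without fresh flg22. Activity only in the spiked control points to depletion. Meanwhile, give treated and mock seedlings fresh peptide and measure three of your strongest early genes by qPCR at one hour. Weaker induction in the pretreated seedlings indicates desensitisation.

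Before sequencing more, check the day-five replicates on a PCA plot and examine the early genes as a set. One outlier can empty a list of significant genes, while a consistent small upward shift would suggest a lingering response.

For the next growth test, compare mock, single and repeated dosing with at least twelve seedlings each. If your medium contains sucrose, run these with and without it, keeping MS strength and medium changes the same, and compare each with its own mock. If repeated dosing still leaves weight and root length unchanged, even without sucrose, while controls grow well, use early gene induction as your readout for this cultivar.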